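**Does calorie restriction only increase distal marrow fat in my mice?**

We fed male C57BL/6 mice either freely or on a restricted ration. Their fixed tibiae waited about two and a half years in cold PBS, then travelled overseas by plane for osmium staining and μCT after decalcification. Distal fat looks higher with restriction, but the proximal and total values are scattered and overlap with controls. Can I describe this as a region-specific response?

**Accepted answer**

Not yet, because marrow loss can produce exactly that pattern. When the proximal shaft ruptures, fat escapes there while the distal compartment stays filled. Even a large proximal response can disappear, however convincing the distal stain.

Have someone code the filenames. Before drawing contours, examine every stack in cross-section at a contrast that shows the cortex. Call a bone ruptured when its wall is split and marrow is missing or spilling out. Low signal by itself is insufficient, as freely fed males often have little proximal fat.

Now decode the files and count ruptures per diet. Within each diet, plot ruptured beside intact bones for all three measurements. Leakage predicts lower proximal and total readings with matching distal readings.

Retest the proximal and total diet effects using only intact tibiae, and report how many remain. Retain undamaged distal regions if the plots justify it. Should every restricted bone be ruptured, that group's proximal and total values are lower bounds and cannot establish regional specificity.

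Storage and air travel are only suspected causes, so exclude on visible damage.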